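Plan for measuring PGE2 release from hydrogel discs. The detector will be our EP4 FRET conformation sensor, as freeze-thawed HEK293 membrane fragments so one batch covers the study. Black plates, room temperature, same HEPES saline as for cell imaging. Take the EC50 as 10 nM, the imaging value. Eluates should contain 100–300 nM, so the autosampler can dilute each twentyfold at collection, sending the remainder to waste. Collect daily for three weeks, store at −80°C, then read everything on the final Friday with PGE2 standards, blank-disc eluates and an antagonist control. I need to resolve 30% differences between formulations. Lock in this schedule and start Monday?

A twentyfold dilution turns 100–300 nM into 5–15 nM, which is ideal if the EC50 is 10 nM. That value, however, belongs to the sensor in intact cells. Freeze-thawed fragments have lost their membrane potential, ion gradients and cytosolic nucleotides, and may differ in G protein association. Any of these can alter a receptor's response to agonist. Using the same saline does not make the preparations equivalent, particularly as it now bathes the receptor's inner face too.

For a simple binding curve with an EC50 of 10 nM, samples at 10 and 13 nM give 50% and about 56.5% of the maximal response. If the EC50 is 100 nM, they give about 9% and 11.5%, and if it is 1 nM, about 91% and 93%. Conformation sensors often have a small total FRET change, so a shift in either direction could bury a 30% difference in plate noise. Samples that prove too concentrated can be diluted again, but overdiluted samples cannot readily be rescued once the remainder has gone to waste.

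The other features are less troubling. PGE2 should keep for three weeks at −80°C in near-neutral buffer, and one membrane batch read on one day limits preparation differences and drift. Blank-disc eluates address interference from the gel, while the antagonist tests specificity. The final standards will reveal the true curve, but only after every sample has been committed to a dilution chosen from a different one. The EC50 may turn out to be unchanged, yet finding out takes an afternoon and protects three weeks of collection.

Before locking the dilution, run a replicated PGE2 curve on a thawed aliquot of the actual membrane batch, using the intended plates, buffer and reader. If 30% steps are resolved across 5–15 nM, start Monday as written. If the useful range lies elsewhere, set the dilution to place the eluates within it, counting the volume of added membranes. If no attainable range gives that resolution, postpone collection until the readout does.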